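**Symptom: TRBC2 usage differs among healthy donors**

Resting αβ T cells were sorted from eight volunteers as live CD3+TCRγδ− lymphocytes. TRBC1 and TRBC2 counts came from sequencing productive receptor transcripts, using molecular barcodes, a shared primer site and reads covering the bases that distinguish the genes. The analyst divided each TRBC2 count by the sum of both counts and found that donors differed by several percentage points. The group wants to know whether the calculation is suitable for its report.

**Assessment:** The calculation is appropriate. This kind of ratio becomes misleading when the counts come from antibody staining and one chain is detected poorly. In flow cytometry, an anti-TRBC2 clone such as SAM.2 can leave positive cells in the negative gate, to a different extent in each donor. Dividing by the two single-positive populations then still underestimates TRBC2. Laboratories have had mixed experiences with this, so anyone counting by flow should check their reagent by co-staining both chains on healthy cells.

Here, the chains were identified by sequence. No anti-TRBC2 antibody was involved in either sorting or counting, so dim TRBC2 staining cannot explain the differences.

**Action:** Apply the usual read-quality filters, collapse duplicates by molecular barcode, and calculate 100 × TRBC2 molecules / (TRBC1 molecules + TRBC2 molecules). Give each donor's total molecule count alongside the result. Describe the value as a share of productive transcripts, since cells differ in how much receptor RNA they contain. No additional staining or antibody-related adjustment is needed.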